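A brain imager would naturally assume that any sensible outline of a structure will do, since errors should cancel between groups. But in one tiny hearing centre, an excess response in tinnitus patients can appear with hand-drawn borders and fade with template borders, for reasons unknown. An apparently interchangeable tool carries uncertainty that the statistics never counted.

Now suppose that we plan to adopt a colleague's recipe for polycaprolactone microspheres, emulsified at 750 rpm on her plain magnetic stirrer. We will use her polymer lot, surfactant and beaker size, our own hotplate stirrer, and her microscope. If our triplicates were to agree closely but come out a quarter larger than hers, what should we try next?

Notice that we have substituted one tool for another and replicated only afterwards. The stirrer is our outline, and however many batches we make, we sample just that one choice. We might blame her recipe and spend weeks adjusting surfactant. Unlike the imager, we need fresh material to find out.

You may object that our motor would have to run implausibly slowly. Yet with PEG-PLGA, two models at matching settings can give diameters about a third apart, probably because the setting doesn't capture the agitation. For polycaprolactone that is a lead to test. So borrow her stirrer. Make three batches on each machine, with the same solutions, vessel and bar, and size at least 200 particles per batch. If the stirrer is responsible, the gap should follow it, and you should fix on one machine before tuning anything else.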